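A biochemist seeking a mark of mitochondrial damage would naturally expect purified mitochondria to show it best. In flies without parkin, however, purification erases most of the excess seen in whole animals. The marked organelles are swollen and broken, and probably leave with the waste.

Retinal flat mounts suffer a related distortion. Cells are thinly spread at the margin, which is where dissection removes tissue, so measured density rises as the total falls. In each case, handling helps decide which part of the specimen gets measured.

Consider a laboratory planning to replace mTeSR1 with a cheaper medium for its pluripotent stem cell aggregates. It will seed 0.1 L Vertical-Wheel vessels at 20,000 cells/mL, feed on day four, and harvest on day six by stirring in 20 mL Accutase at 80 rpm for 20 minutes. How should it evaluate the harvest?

Stirring can select among cells as centrifugation does among organelles. Those that disintegrate vanish like the retinal margin, lowering the total while the remainder looks sound. Indeed, a new medium can bring losses of 30–70% with viability still above 80%. Since no discarded pellet can restore lysed cells, judge recovery against a count made before harvest.

Pellet 3 mL of evenly suspended culture and digest it in 1 mL Accutase at 37°C for 20 minutes, flicking every five. If this gave 1.8 million cells/mL, the culture would hold 0.6 million/mL, or about 58 million in the remaining 97 mL. A harvest of 29 million would mean 50% recovery, whatever its viability. Both portions spent equally long in enzyme, making medium-dependent shear sensitivity likelier than overdigestion. The laboratory should then retain mTeSR1 while testing slower stirring or dissociation outside the vessel.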